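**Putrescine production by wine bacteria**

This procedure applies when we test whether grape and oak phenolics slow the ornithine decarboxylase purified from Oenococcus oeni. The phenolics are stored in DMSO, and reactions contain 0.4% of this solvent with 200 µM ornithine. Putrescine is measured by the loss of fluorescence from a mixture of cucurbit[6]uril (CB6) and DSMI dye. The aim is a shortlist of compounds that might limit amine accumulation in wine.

Keep DMSO at or below about 0.005% in the well that is read. It displaces DSMI from CB6 just as putrescine does, so combining everything at 0.4% leaves only about an eighth of the signal. A vehicle control cannot recover that loss.

1. **Establish the solvent limit.** Add DMSO from zero to 0.4% to the complex and to free dye, including several levels below 0.02%. For the complex, subtract fluorescence with saturating putrescine from fluorescence without it. Choose a level that preserves this window. The 0.005% guide has limited support and varies with reporter and buffer concentrations.

2. **Remake stocks in water where possible.** Those compounds can be followed continuously because they bring no competing solvent.

3. **Incubate all other reactions without CB6 or DSMI.** This lets the phenolics keep the solvent they need while the enzyme works.

4. **Dilute timed aliquots into the reporter.** Divide the reaction's DMSO percentage by the limit to obtain the minimum factor, here 0.4/0.005 = 80. Read promptly, because dilution may not stop the enzyme.

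5. **Confirm sensitivity.** An 80-fold dilution leaves no more than 2.5 µM putrescine, and early samples contain much less. Choose enzyme amount and timing from standards matched for substrate and solvent. Be cautious about adding ornithine, which weakens apparent competitive inhibition.

6. **Use dilute buffer if the pH holds.** Expect a somewhat wider window in 10 mM Tris than in 50 mM, although DMSO will still interfere.

7. **Run enzyme-free checks.** Vehicle and solvent-free wells should be similarly bright and drop similarly when spiked with putrescine. Test each phenolic too, since it may affect the reporter. Only then count sustained brightness as inhibition.

8. **Change detection if the product is too dilute.** Fluorogenic derivatisation with DAB is reported to tolerate much more DMSO. Verify this with your own standards.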